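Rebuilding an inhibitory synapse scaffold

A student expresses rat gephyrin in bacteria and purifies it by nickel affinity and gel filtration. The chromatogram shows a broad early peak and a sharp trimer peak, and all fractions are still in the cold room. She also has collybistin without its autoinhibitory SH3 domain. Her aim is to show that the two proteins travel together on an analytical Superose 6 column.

Keep the early gephyrin oligomers, near 1.2 MDa, as their own pool, and test both pools with and without detergent-solubilized brain lipids. Incubate gephyrin, collybistin and any lipid at about 17 µM each for 30 minutes on ice, then centrifuge and inject.

The tidy trimer peak is tempting, but in plain buffer it yields no detectable complex despite the SH3 deletion, probably because trimers suppress E-domain dimerization. Either higher oligomers or brain lipids permit a void complex, apparently above 5 MDa, and together they give the most. Confirm it against each protein run alone with matching micelles.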